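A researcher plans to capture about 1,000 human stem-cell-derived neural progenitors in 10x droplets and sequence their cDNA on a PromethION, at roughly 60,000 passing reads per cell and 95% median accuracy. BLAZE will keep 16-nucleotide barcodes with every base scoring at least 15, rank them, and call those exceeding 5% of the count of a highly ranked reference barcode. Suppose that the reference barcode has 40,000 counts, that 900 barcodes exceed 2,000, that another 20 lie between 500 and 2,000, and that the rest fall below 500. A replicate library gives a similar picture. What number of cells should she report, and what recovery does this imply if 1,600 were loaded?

She should report about 900 cells, which implies a recovery of about 56% of the 1,600 loaded.

The threshold is 5% of 40,000, or 2,000 counts, and 900 barcodes exceed it. Recovery is therefore 900/1,600 = 56.25%. This is an ordinary yield for 10x capture and is close to her target of 1,000.

A 5% cutoff is somewhat arbitrary, so it is worth asking how much the count depends on it. Here it hardly does. Lowering the threshold fourfold, to 500, would add only 20 barcodes, giving 920 cells and 57.5% recovery. Such a sparsely populated interval indicates a clear separation between cells and the background of empty droplets and erroneous barcodes. The replicate library supports the same reading.

Nor should the 95% read accuracy appreciably inflate the count. Requiring every barcode base to score at least 15 removes many faulty reads, and the remaining errors are scattered across many different sequences, each of which is unlikely to reach 2,000 counts. The filter discards some good reads too, but at roughly 60,000 reads per cell there is ample depth to keep typical cells above the threshold. Doublets should be only around 1% at this loading, which is too few to alter the conclusion.

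A suitable statement is: "BLAZE identified 900 cells from 1,600 loaded (56% recovery), with a similar result in a replicate library."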